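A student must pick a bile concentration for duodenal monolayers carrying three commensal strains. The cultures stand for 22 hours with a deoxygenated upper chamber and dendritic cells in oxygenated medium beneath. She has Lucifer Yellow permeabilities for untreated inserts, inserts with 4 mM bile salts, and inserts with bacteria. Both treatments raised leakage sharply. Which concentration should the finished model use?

Write hypoxic permeability at dose d as P(d) = P₀ + B(d) + M + I(d), the sum of baseline, bile's effect, the microbes' effect and their interaction. Her inserts determine only the first three terms. Predicting from them assumes I = 0, but bile restrains growth and bacteria can lessen bile injury, so I can nearly cancel B + M.

She must therefore measure P(d) in complete cultures at 0, 2, 4 and 8 mM, choosing the dose nearest 4 mM where permeability and viability match baseline within replicate variation. Neither B nor M needs to be small. Cancellation is sparsely documented, so each donor and consortium needs checking.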